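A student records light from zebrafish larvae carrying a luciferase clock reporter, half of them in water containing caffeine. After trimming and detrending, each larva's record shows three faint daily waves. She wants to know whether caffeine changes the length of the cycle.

**How do these waves arise?** Many cellular clocks sum into a fading signal whose changing shape can shift peaks, troughs, and slopes unequally.

**What should she calculate?** She needs five periods per larva: a damped cosine fit and the mean intervals between peaks, troughs, rising mean-crossings, and falling mean-crossings. She compares groups separately for each, correcting for five tests.

**Suppose peaks show significant lengthening and troughs significant shortening. Which wins?** Neither does, and the effect is unresolved. Distortion shared across larvae can produce small p-values, so claiming a direction requires agreeing signs.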